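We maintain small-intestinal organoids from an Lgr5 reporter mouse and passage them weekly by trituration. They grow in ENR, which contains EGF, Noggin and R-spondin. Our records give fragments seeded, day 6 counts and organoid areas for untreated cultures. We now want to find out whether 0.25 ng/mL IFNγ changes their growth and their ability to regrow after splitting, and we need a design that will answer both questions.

Begin with what produces a count. If F fragments are seeded and a fraction p establishes, vehicle wells contain F × p organoids.

IFNγ given within minutes of disruption lets only a fraction s of those establish. Calling any later effect on number g, treated wells contain F × p × s × g. Dividing by vehicle leaves s × g, so the control cannot remove the injury-dependent loss, and a tolerated dose may look toxic.

We therefore need s to be about 1. At this dose, 90 minutes of recovery achieves that. Exposure also needs an end, because five days can reduce Lgr5-positive stem cells. The steps follow from these two constraints.

1. From one pooled suspension, seed about 100 fragments per 30 µL Matrigel dome, noting when they were disrupted.
2. Cover each set dome with 500 µL of cytokine-free ENR.
3. Give all wells the same recovery of at least 90 minutes. This step matters most, and 24 hours provides a margin.
4. Count established organoids, then add ENR with 0.25 ng/mL IFNγ or vehicle. Refresh it two days later.
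5. Restore plain ENR after four days of treatment.
6. On day 6, measure number for establishment and survival, and area for growth.
7. Split all wells at the same ratio on day 7 and count on day 10. Relative growth equals the treated count divided by the vehicle count.

The timing rests on one laboratory's work, delays between 5 and 90 minutes are untested, and four days is not a proven safe limit. Check your line by adding immediate IFNγ and vehicle arms to a pilot and calculating viable organoids divided by fragments seeded. Loss seen only with immediate dosing indicates injury-dependent toxicity. If the delayed arm also loses organoids, extend recovery or reduce the dose.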